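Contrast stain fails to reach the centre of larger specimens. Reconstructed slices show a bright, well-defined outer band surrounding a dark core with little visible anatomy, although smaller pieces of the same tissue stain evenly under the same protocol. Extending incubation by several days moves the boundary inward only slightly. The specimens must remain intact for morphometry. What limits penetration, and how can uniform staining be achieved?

Stain depletion is the likeliest limit, compounded by slow diffusion. Outer tissue binds the stain as it arrives, so the front stalls as the bath weakens. Doubling the depth also roughly quadruples the time required.

Use at least 20 specimen volumes, agitate at room temperature and replace the solution every day or two. Renewed progress on quick scans points to depletion.

If PTA still stalls, switch to the much faster Lugol's iodine, starting around 2.5 to 3.75% total iodine plus iodide. Allow weeks for specimens several centimetres thick. Buffer it near pH 7 and avoid high concentrations, since shrinkage biases morphometry.

Where skin or a capsule blocks entry, consider fine punctures away from landmarks, or vascular perfusion for fresh specimens. Measure shrinkage on a spare first.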